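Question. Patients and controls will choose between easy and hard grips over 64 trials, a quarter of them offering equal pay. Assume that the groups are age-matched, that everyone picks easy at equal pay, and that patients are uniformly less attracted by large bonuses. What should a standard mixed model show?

Model answer. Pooling individuals raises the possibility that an unchanging component will mask a changing one, as persistent leaf curling masks reduced yellowing in a plant's combined disease score.

In grip tasks that component is people who choose hard on every trial. They can be about three times as common among patients, inflating low-reward effort and concealing a high-reward deficit. Reports are mixed, so one normally checks their numbers by group and compares results with and without them.

Here, though, everyone takes the easy option at equal pay, so that count is zero. Fit the usual model to all participants and, given adequate power, expect agreement at equal pay and fewer hard choices by patients at large bonuses.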